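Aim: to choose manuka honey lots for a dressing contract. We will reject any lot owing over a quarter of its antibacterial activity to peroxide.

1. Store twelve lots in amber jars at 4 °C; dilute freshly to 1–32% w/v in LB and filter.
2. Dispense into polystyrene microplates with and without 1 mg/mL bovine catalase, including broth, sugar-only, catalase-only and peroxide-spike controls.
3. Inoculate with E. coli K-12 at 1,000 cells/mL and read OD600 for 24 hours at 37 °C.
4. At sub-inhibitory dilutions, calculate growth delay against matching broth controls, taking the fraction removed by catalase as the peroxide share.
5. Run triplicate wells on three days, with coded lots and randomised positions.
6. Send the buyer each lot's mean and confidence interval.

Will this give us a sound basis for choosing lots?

The catalase comparison is easiest to interpret in honeys where peroxide does most of the killing, so let's see how it transfers to manuka. Here much of the activity comes from methylglyoxal, and peroxide production is often low. We need catalase to remove only the honey's peroxide contribution while leaving the remaining delay unchanged.

One worry is that the added protein mops up methylglyoxal. That is possible, but LB already contains roughly fifteen times as much peptide material, so it is probably secondary. Methylglyoxal might also damage catalase, though the enzyme is in large excess. Cold, dark storage and fresh dilution should preserve the honey's activity, and the sugar control shows us osmotic effects.

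The harder problem is what catalase rescues. LB can contain peroxide formed during autoclaving or light exposure, and 1,000 cells per millilitre have very little collective capacity to clear it. Healthy cells may barely notice. However, E. coli uses glutathione to detoxify methylglyoxal, and cells stalled by that stress may be much more vulnerable to background peroxide. Catalase could then shorten the delay substantially even if the honey produced no peroxide at all.

Subtracting matching broth controls removes the effect on healthy cells but misses this interaction. The sugar-only and peroxide-spike controls also lack methylglyoxal. Moreover, delay can rise steeply with combined stress, so removing a small contributor may erase well over a quarter of it. We could end up rejecting the lots richest in methylglyoxal, with reassuringly narrow confidence intervals.

I am fairly sure the calculated share is unsafe as a rejection rule, although the size of the bias is uncertain. I would make two changes before choosing lots. First, run artificial honey containing matched methylglyoxal, with and without catalase, to measure rescue without honey-derived peroxide. Second, base the decision on the catalase-induced shift in minimum inhibitory concentration, using a conventional inoculum of roughly 500,000 cells per millilitre and dilution steps fine enough to resolve our threshold.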